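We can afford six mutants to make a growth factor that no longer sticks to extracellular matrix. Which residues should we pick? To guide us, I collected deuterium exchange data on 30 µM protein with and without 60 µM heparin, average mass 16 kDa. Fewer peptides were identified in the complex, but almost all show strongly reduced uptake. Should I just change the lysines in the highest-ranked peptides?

Hold the order, because that ranking may not reflect contacts. Long heparin gathers multiple proteins, and equimolar or higher doses can cause blanket protection and missing peptides.

Remap at five proteins per chain, here 6 µM heparin (0.096 mg/mL), beside 15 µM and heparin-free samples. Include labeling of at most 30 seconds, when local differences should be clearest. Reduce heparin further if everything stays protected. This doesn't work uniformly across labs, so check that coverage recovers and the pattern repeats. Then mutate basic surface residues in regions protected at the lowest dose that strengthen with more.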